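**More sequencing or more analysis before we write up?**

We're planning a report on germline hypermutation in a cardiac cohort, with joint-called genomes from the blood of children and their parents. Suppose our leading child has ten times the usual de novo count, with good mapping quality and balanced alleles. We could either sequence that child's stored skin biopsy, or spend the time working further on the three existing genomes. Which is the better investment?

**Best answer**

Your claim rests on a mismatch between a descendant and a sample of its source. Such a mismatch can come from a change on either side, and remeasuring the descendant can't reveal that the source sample has lost something.

Here, a clone with a deletion could have overtaken one parent's blood and erased a transmitted haplotype from view. Those variants are in all the child's tissues. The skin would confirm them handsomely, and you would publish an inflated mutation rate with added confidence.

Work on the existing genomes. Parental blood deletions are a frequent explanation for extreme counts, and they survive routine filtering. Plot the calls across the genome, and if they crowd into one stretch, test each parent for loss of heterozygosity there. Look for trace alternate reads in that same parent, and exclude the stretch to see whether an age-appropriate count remains. Interpret an excess only if it is dispersed. If a cluster stays ambiguous, spend your sequencing money on a second tissue from the parent.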